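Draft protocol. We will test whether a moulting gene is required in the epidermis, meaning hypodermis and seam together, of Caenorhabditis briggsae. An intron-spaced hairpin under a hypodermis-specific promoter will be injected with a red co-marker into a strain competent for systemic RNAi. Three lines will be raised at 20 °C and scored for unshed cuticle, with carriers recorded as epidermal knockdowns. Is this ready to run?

Comments. The territory named in the conclusion is larger than the territory in which the construct is expressed. Whenever movement between cells is left to fill such a gap, coverage may be overstated, since cells can be capable of uptake and still get too little from a particular source.

In this draft, the seam is covered only if silencing arrives from the hypodermis. If it doesn't, normal moulting could be misread as showing that neither tissue needs the gene.

In C. elegans, a hairpin under the hypodermal driver dpy-7syn1 can strongly silence GFP there with no apparent effect on the seam. The cause is unknown, and other laboratories find spread from neurons and pharynx. For C. briggsae, sparing is therefore only a suspicion, which should be settled before the run.

1. Confirm the driver's pattern in dividing larvae. If borrowing from C. elegans, choose dpy-7syn1, since native dpy-7 is weakly active in dividing seam cells.
2. Express a GFP hairpin at the intended array dose, with GFP reporters in both tissues.
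3. Set exposures separately for each tissue on non-carriers, and score carriers as absent, reduced or unchanged.
4. If only the hypodermis dims, record the lines as hypodermal knockdowns, or add a validated seam hairpin.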